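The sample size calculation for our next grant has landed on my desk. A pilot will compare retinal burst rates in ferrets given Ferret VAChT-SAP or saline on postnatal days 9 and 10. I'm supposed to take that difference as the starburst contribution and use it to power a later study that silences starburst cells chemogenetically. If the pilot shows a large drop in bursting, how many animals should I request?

Before I calculate anything, I need to be clear about what the pilot estimates. This regimen strips central ferret retina of about 90% of its horizontal cells, hitting them as hard as the starburst cells, and leaves it thinner. The antibody's selective staining and the survival of most ganglion cells give me no grounds to call the difference a starburst effect. Borrowing that number could leave the silencing study badly sized.

I'll ask for sections from both pilot groups and count from the photoreceptors down to the ganglion cells. That means recoverin, ChAT and Brn3a, plus calbindin and calretinin for the horizontal cells lining the outer side of the inner nuclear layer. I'll match eccentricity and measure thickness too.

I expect several classes to be depleted, and I can't divide the change in bursting among them from counts. Selective silencing is a sensible first attempt at isolating the starburst share, so that aim stays. I'll present the pilot as a treatment effect on broadly disrupted circuitry, and calculate animal numbers from control variability and the smallest change in burst rate we would consider biologically meaningful.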